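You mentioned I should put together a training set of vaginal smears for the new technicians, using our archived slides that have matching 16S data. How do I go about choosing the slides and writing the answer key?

I'd choose about 60 slides, with 40 for teaching and 20 held back for a blind test. Base the key on expert Nugent readings and use 16S to explain them, since read proportions don't translate directly into morphotype counts.

Take roughly equal numbers scoring 0 to 3, 4 to 6 and 7 to 10, one per participant, and check for fading. Include:

- Clear L. crispatus and classic BV slides to teach first.
- Several L. iners slides, whose short, Gram-variable rods can be mistaken for Gardnerella.
- Borderline slides scoring 3, 4, 6 or 7.
- Examples with curved rods, cocci, yeast and poor staining.
- One or two dominated by Enterococcus or Staphylococcus on 16S, if available. These often score 0 to 3, so they teach that a low score needn't mean Lactobacillus dominance. The cause is uncertain, but cocci earn no points and a few Lactobacillus-like rods per field can keep the score low.

Have two experienced readers score each independently, blind to the sequencing, over 10 to 20 fields at 1000× under oil. A third should settle category disagreements or gaps above one point. Re-read slides that seem to conflict with 16S, counting rods and cocci separately, and keep the score if it holds. Keep unresolved slides for discussion only.

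For each slide, record the average counts and three subscores, total, category, acceptable range, clue cells, dominant taxa and a sentence on the likely mistake. Add an annotated photograph, which also protects you against breakage and fading.

Set the pass mark beforehand. A reasonable one is 18 of 20 in the correct category, with no normal slide called BV or vice versa. Try the test on an experienced colleague first, and recode the slides before retests.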